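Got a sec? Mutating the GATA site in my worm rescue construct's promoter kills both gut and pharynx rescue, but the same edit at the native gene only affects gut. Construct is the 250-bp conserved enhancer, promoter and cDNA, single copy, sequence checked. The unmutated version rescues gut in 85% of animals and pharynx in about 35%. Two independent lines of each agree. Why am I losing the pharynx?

Most likely your construct is barely making enough in the pharynx, so it exposes a small contribution from the GATA site that the native gene can do without. The unmutated version rescues only 35% there, and a modest drop could take that to zero. The native locus probably has sequence flanking your 250 bp, or additional enhancers, providing a margin. With checked single-copy lines agreeing, I'd trust the result.

These are the explanations I'd consider, in order:

1. The enhancer is trimmed too close to its conserved core, or the construct lacks redundant pharyngeal elements. Restore native flanks on both sides, even where poorly conserved, since they may supply extra binding sites or better spacing. The length needed varies by locus, so compare a few kilobases against your 250 bp. You can also add back more upstream sequence or the large introns, using conservation and PHA-4 ChIP peaks as a guide. If this is the cause, pharynx rescue should improve and become resistant to the mutation.
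2. Its overall output is low because of the cDNA, 3′ UTR or insertion site. Introns help expression considerably in worms, so use the genomic coding region and native 3′ UTR, or add synthetic introns.
3. The edit also damages an overlapping site or the core promoter, which matters more in a minimal construct. Check for lost or newly created motifs, especially forkhead sites, and try a different substitution in the GATA core. If that loses only gut rescue, the pharynx effect was collateral.

The quickest way in is to measure pharyngeal transcript by smFISH in the strains you already have: both constructs, wild type and the native edit. Use the stage when the gene acts, and make sure the probes don't detect transcript from your mutant allele. If the intact construct is already well below native levels and the mutant lower still, you have a threshold effect. A small dip in the native edit would show that the site contributes there too.

You can also put the native edit over a null, since halving the dose may uncover a pharynx defect. If you rebuild, start with a full genomic fragment, with and without the mutation, at the same landing site. Make any further motif mutations in whichever construct comes closest to wild type in both tissues, since good gut rescue doesn't guarantee enough margin in the pharynx.

For now, I'd describe the site as required in the gut and dispensable for pharynx function at the native locus.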